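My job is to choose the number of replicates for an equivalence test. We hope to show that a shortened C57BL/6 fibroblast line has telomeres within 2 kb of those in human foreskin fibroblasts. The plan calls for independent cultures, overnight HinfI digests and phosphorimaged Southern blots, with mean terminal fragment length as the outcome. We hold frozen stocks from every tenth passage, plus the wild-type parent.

Before calculating power, I should ask what the outcome contains. It lumps the thing we care about together with something else. That always pushes an estimate upward, and if the push differs between groups, no sample size will cancel it. Rehydration scores have this trouble: intake minus urine counts water lost in stool as retained, so a poorly absorbed drink looks better than it is, however many volunteers drink it.

For us the hidden term is subtelomeric DNA, and the mouse is the flattered group. Its HinfI fragments carry roughly 10 kb, and human ones only a few. That gap exceeds our whole margin, so we could convincingly establish equivalence between cells with very different repeat tracts.

The outcome has to become corrected length. I'll reserve lanes on every gel for the parent and for early and late passages, equally loaded after fluorometry of the digests. Within each gel I'll regress mean length on total telomeric signal and subtract the intercept. The human cells need their own offset or sequencing. Then I'll set the replicate number from pilot gels, including the uncertainty of both corrections along with the variation between cultures.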